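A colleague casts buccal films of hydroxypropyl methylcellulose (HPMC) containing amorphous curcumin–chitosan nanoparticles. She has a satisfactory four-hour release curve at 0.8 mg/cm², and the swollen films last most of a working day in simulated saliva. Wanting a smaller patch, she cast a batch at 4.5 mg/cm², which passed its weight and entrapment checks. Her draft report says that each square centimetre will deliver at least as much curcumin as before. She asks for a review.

Most people would likewise take the old released mass as a minimum, but the richer film may deliver less than half of it. Amorphous particles probably dissolve faster than drug escapes the lingering gel, so it precipitates inside. She should measure release at both loadings now, in mass per area. If it collapses, she should try a matrix that disintegrates sooner, such as hydroxypropyl starch. Another plasticizer, or additives useful at low loading, are unlikely to help. The evidence is narrow, so her own curves should decide.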